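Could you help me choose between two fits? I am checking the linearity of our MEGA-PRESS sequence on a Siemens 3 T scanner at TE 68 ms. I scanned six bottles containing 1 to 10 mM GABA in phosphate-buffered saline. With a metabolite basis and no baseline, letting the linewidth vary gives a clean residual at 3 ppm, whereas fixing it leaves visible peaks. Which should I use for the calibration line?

Use the fit with the free linewidth. A clean residual is suspect in brain spectra, where a GABA component can widen over unmodelled macromolecules and a neighbouring feature at 3.2 ppm. Your bottles hold only GABA and buffer, so those signals are not there to be absorbed. The leftover peaks most likely mean that your fixed width does not match the shim. Check phase and frequency alignment as usual, fit all six bottles the same way, and regress the water-referenced amplitudes on the prepared concentrations.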